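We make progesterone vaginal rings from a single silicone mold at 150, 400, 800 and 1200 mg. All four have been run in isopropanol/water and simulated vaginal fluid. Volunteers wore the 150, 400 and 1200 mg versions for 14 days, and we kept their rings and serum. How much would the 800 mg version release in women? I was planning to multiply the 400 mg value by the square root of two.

Assay the worn rings and calibrate each strength separately before predicting anything. Your multiplier assumes that diffusion through silicone controls delivery. With under a milliliter of vaginal fluid, progesterone may reach saturation and then leave the ring only as fast as the body removes it. Doubling the load would add almost nothing, making your estimate about 40% too high.

Overlay the simulated fluid curves. Overlap is a warning, although it could just reflect a saturated vessel. If the worn 400 and 1200 mg rings also lost similar masses, far below their isopropanol/water losses, expect that mass at 800 mg.

For the time course, fit each isopropanol/water curve to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with burst P0, fast pool A and B = loading − P0 − A. Hold the amounts fixed, divide both rates by (1 + γ), and solve for the γ matching each strength's mean 14-day loss. Interpolate γ to 800 mg and apply it to that ring's curve. Evidence for this approach comes from one product, so verify with worn 800 mg rings.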